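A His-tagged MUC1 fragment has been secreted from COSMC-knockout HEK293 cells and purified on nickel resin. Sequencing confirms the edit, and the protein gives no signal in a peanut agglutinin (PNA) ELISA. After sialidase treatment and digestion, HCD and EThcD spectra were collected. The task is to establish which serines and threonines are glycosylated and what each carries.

Each mucin-type glycan in these spectra began as one GalNAc, called Tn, which adds 203.0794 Da. The synthase C1GALT1 converts Tn to core 1 by attaching galactose, another 162.0528 Da. COSMC is only its chaperone, so these cells still encode the enzyme, and a little may fold anyway. Minor core 1 can escape PNA yet register by mass spectrometry.

A peptide with a Tn sites and b core 1 sites therefore weighs:

M = peptide mass + 203.0794a + 365.1322b.

Searching Tn alone forces b to zero and overstates uniformity. Instead, make both HexNAc and Hex1HexNAc1 variable on serine and threonine, letting a + b reach the number of sites. Confirm core 1 through precursors 162.0528 Da above the all-Tn form and the m/z 366.140 ion. Localize it with EThcD, since core 1 plus Tn weighs the same as galactosylated core 3, and label unresolved sites ambiguous.

The folding explanation is untested and laboratories disagree, so check your own spectra. If b must be zero, knock out C1GALT1 and verify the product.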